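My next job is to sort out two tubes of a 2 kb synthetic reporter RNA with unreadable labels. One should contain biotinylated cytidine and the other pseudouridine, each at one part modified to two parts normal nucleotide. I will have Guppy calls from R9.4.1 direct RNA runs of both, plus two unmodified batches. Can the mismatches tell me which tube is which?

These two modifications both raise pooled mismatches mainly at U, so totals by base could make both tubes look like pseudouridine. I'll work site by site instead, calculating mismatches / (matches + mismatches) and normalizing to the unmodified batches, with subtraction as my first try. Then I'll rank the sites and compare base counts in the top and bottom 100. Biotinylated cytidine enriches C at the top, while pseudouridine enriches U. That is established on just one template, so I'll also rank control against control. If the tubes split into C and U well beyond that background, I'll label them accordingly. If not, I'll use mass spectrometry.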